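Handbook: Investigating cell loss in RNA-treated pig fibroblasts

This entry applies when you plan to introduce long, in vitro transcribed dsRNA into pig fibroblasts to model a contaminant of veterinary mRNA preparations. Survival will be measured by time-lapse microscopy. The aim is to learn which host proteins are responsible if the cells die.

1. Prepare PKR, TRIF and double knockouts alongside unedited cells. Cytoplasmic delivery does not exclude the endosomal adaptor TRIF: in HeLa cells, injected poly I:C needs it and PKR to kill fully and quickly. Treat that as a lead to check, because your species and RNA both differ.

2. Deliver equal doses and image for at least 12 hours, including mock controls. Whole curves reveal partial protection that one endpoint can miss.

3. Stimulate the pathways apart and in combination. Using PKR knockouts that express gyrase B–PKR, start with 10 nM coumermycin A1, 5 µg/ml poly I:C in the medium, and both. The combined well matters most, since TRIF in HeLa becomes an efficient killer only with PKR active.

4. Blot cleaved caspase 8 and both cFLIP isoforms at 3 hours. Reduced cFLIP explains at least some of the HeLa cooperation.

5. Repeat the combination without TRIF. If the extra death vanishes, and TRIF loss also protects in step 2, include both pathways in your account of the contaminant's effects.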